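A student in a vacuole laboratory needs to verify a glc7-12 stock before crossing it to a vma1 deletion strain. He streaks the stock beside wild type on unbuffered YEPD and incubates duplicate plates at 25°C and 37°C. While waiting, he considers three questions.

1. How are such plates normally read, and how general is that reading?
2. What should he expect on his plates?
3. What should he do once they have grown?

1. The usual approach identifies the mutant by its failure at 37°C. This misleads on YEPD buffered to pH 5, where glc7-12 alone grows and very poor growth appears in the double mutant with a vma deletion.

2. His YEPD is unbuffered, so the usual reading holds. Wild type should grow at both temperatures, and glc7-12 should grow only at 25°C.

3. If he sees that pattern, he should set up the cross from the 25°C plate. If the mutant grows at 37°C, he should check the stock and the incubator.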